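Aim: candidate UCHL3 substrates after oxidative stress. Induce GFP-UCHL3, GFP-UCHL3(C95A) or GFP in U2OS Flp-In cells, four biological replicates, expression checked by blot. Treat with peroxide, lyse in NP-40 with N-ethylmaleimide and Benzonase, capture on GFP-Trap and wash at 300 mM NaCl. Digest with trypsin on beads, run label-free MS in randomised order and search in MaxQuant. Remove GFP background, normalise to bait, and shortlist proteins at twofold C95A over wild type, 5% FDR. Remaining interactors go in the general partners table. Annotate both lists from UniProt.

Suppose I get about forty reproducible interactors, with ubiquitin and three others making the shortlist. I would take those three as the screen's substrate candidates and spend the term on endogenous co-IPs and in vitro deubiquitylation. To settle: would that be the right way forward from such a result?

Your shortlist assumes that C95A holds substrates which wild type cleaves and releases, so consider what competes for the trap. Free ubiquitin is present at very roughly 5 to 20 µM in cells, and UCHL3 binds it with an affinity around or below micromolar. Any particular ubiquitylated substrate is probably nanomolar. Ubiquitin could therefore occupy much of the mutant, while weakly held conjugates dissociate during minutes of washing at 300 mM salt. Substrates that survive may do so through contacts outside the active site, which both baits share, giving ratios near one.

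The treatment may narrow the contrast further, because peroxide can oxidise the wild type's catalytic cysteine, leaving you comparing two poorly active enzymes. How much depends on dose. N-ethylmaleimide then stops cleavage in the lysate, and its adduct on Cys95 may obstruct ubiquitin binding only in wild type. Ubiquitin enrichment therefore does not prove that substrate trapping worked. Your three proteins could be substrates, but they could also be abundant conjugates or ubiquitin-binding passengers, while real substrates sit among the other thirty-six.

The routine concerns are better covered. The GFP control removes bead and tag background, bait normalisation handles modest expression differences, and Benzonase limits bridging through nucleic acids. I would also keep N-ethylmaleimide, since other deubiquitylases would otherwise strip conjugates after lysis. However, your follow-up would not repair the selection, because co-IPs establish association, cleavage in vitro establishes capability, and neither recovers proteins already set aside.

I am fairly confident that committing the term to those three risks missing real substrates, so I would make two changes. First, keep all the reproducible interactors eligible, ranking them by enrichment over GFP and relevance to oxidative stress, with C95A preference as supporting evidence only. Second, test whether the leading eight or so, including your three, become more ubiquitylated after UCHL3 depletion in peroxide-treated cells, using a denaturing ubiquitin pulldown. Spend the term on those that respond.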